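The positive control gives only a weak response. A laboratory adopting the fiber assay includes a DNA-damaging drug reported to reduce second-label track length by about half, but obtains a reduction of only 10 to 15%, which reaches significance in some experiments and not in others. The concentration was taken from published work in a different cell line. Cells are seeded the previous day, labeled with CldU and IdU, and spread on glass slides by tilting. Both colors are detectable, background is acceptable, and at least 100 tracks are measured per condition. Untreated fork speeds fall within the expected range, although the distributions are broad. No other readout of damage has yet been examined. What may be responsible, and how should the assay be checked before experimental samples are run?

The likeliest cause is too little effective drug for this cell line. Published concentrations often transfer poorly because uptake, efflux, metabolism and repair differ, and a degraded stock would look the same. Prepare fresh drug and test about 0.3, 1, 3 and 10 times the published concentration.

Timing comes next. An agent that needs activation or forms lesions slowly may do little during a 20 to 30 minute pulse. Check the published schedule, confirm that the drug is present throughout IdU if intended, and try a longer pretreatment. If treatment precedes both labels, compare absolute lengths, since the ratio may stay near 1. For a drug that needs activation, such as illudin S, the effect can keep building after washout, so label with CldU, treat, wash, and test drug-free gaps of 0, 1 and 3 hours before IdU. The colors then needn't touch, so compare median IdU over median CldU length with gap-matched vehicle.

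Labeling and measurement could also blunt the effect. Broad distributions are common with tilted spreads, and they explain inconsistent significance better than a consistently small reduction. Use the IdU/CldU ratio for drug added with the second label, which cancels much of the stretching variation, and with consecutive pulses score only isolated, continuous two-color tracks, blind. Use about 25 µM CldU followed by warm washes and 250 µM IdU, time the pulses exactly, and stop with ice-cold PBS. Single-label slides will reveal antibody cross-reaction.

The quickest way to separate these is one experiment with vehicle, the dose series, and 1 µM camptothecin or 2 mM hydroxyurea during IdU. Camptothecin should roughly halve the second track, and hydroxyurea should shorten it drastically. In parallel dishes, measure phospho-CHK1 or γH2AX. If the reference works and the original drug gives little signaling, the problem is dose, stock or timing. Strong signaling with normal tracks suggests that the drug slows forks little in this line, so adopt the reference as the control. If even hydroxyurea barely shortens tracks, fix the labeling, staining or scoring.

Before running samples, require a clear reduction in three independent experiments using subconfluent, mycoplasma-free cells, with 150 to 200 tracks per condition and statistics on the experiment medians.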